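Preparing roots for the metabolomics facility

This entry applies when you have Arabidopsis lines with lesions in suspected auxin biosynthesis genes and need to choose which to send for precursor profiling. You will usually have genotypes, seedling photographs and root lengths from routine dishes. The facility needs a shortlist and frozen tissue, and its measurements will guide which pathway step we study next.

Routine growth can conceal a weak deficiency, so a shortlist based on those photographs may omit useful lines.

1. Sow candidates beside wild type and wei8 (taa1) on replicate MS agar plates. This mild mutant shows whether weak defects are detectable.
2. Stratify for three days at 4°C, then illuminate for two hours, to synchronize germination.
3. Keep plates vertical at about 22°C through three days of darkness and four of continuous light. This is the decisive step. It disrupts wei8 gravitropism and makes meristems degenerate, whereas horizontal plates show far less.
4. Rank lines by root length, downward reach divided by length, and meristem damage in propidium iodide confocal images. Length alone misses much of the phenotype.
5. Verify that wei8 differs obviously from wild type, since the evidence comes mainly from one mutant in one laboratory. Otherwise, adopt whichever orientation and lighting separate them best.
6. Harvest unstained siblings under those same conditions, so the metabolites describe roots expressing the defect.
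7. Request auxin measurements too, because transport and signaling mutants can look similar.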